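A cereal chemist would expect amylase lots of equal labelled activity to digest flour equally. Yet they can leave very different amounts of wholemeal starch intact, possibly because something in the flour hinders certain lots. Kit controls barely register the change.

A food formulator might likewise predict a tea extract's acidity from its declared catechins. The actual product can acidify margarine far more, possibly through added acid. Neither label captures the property that decides the result, so the actual lot must be tried.

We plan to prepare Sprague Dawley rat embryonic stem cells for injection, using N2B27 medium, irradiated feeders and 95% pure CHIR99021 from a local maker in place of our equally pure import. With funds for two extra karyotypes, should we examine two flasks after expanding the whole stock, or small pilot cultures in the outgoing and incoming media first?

One source is replacing another, and uncontrolled differences between sources are hard to identify unless the two overlap.

- Labelled activity or catechin content corresponds to stated purity.
- Passing kit controls corresponds to healthy growth.
- Shifted starch or pH readings correspond to altered euploidy.

Two expanded flasks could agree, both be poor, and wrongly condemn a line with no unexposed cells left.

Choose the pilot. Although nobody knows how often suppliers differ, a new CHIR99021 source can double aneuploidy or worse in some three passages without visibly harming cultures. Freeze the stock, share one karyotyped vial between the media, and after three passages score about 55 metaphases each. Accept the local product only if it meets the injection threshold and the 95% interval excludes an intolerable drop. Still karyotype before injecting.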